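When yeast lacking the chromatin assembly factor CAF-1 crawl through replication during EdU labelling, it is easy to blame the mutation. Yet without this DNA label, their timing is roughly normal. For unknown reasons, they are hindered by a dose that ordinary yeast tolerates.

Cells expressing a fluorescent sensor for the lipid PI3P likewise give a false picture. The sensor occupies a lipid that endosomes need, and the normally central recycling compartment scatters, even in dim cells. Both labels help to create the state that they display.

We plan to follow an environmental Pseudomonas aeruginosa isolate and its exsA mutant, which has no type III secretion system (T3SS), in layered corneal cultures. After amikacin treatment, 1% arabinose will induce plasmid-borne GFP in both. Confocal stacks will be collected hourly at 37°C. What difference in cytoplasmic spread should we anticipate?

Induction, like the lipid sensor, operates inside a working cell, and like EdU it may affect only one member of a pair. The direction has to come from knowledge of the bacterium. In one strain background, arabinose induction can reduce secretion and cytoplasmic spread, while null mutants occupy vacuoles regardless. Thus, whereas EdU widens a difference, this would narrow one and make secretion seem unimportant. The mechanism is unresolved, and in a new isolate and tissue the effect can only be suspected.

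To check, grow the parent with and without the plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA and compare supernatant proteins on a gel, normalised to culture density. Also compare its spread under inducible GFP and a T3SS-promoter GFP reporter. Share the inducible label only if both behaviours are preserved. Otherwise, induce just the mutant and give the parent the reporter, noting that it overlooks T3SS-off bacteria and therefore undercounts those in vacuoles.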